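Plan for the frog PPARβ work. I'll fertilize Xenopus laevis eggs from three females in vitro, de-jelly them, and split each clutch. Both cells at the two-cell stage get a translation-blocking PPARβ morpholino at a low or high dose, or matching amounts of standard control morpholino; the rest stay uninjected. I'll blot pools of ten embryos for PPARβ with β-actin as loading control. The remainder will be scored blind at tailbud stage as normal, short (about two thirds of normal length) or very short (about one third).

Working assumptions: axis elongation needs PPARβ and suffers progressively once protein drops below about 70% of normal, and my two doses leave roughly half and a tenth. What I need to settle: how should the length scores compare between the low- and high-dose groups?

Morpholino knockdown in embryos was established largely in Xenopus and zebrafish. It relies on large, injectable cells, spread of the oligo through the cytoplasm, little growth to dilute it, and a phenotype that appears within a few days. Frog embryos injected in both blastomeres and scored at tailbud meet all these conditions. The method also needs the protein to depend on new translation from matching transcripts. Maternal protein or a mismatched homeologue in allotetraploid X. laevis could limit depletion, but the assumed levels of a half and a tenth already describe the protein remaining, and the blot checks them.

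The more serious risk is that toxicity or unintended binding shortens the axis, since this would also increase with dose. Matched amounts of control morpholino cover injection damage and general oligo burden, though not effects peculiar to the PPARβ sequence. To erase the predicted difference, however, such effects would have to make nearly all low-dose embryos very short or kill most of the severely affected high-dose embryos. Nothing given suggests either, and modest toxicity would tend to widen the difference. It bears on proving the cause, for which rescue with a morpholino-resistant mRNA would serve, but leaves the expected ordering intact.

Both doses take PPARβ below the 70% threshold, and the defect is assumed to worsen progressively beneath it. Half of normal is a moderate shortfall, whereas a tenth is close to complete loss, so the two groups should differ in severity.

The high-dose group should therefore score clearly shorter, with more very short embryos and few normal ones. The low-dose group should be intermediate, probably mostly short with some normal and few very short, while control-injected and uninjected siblings should be mostly normal. The assumptions do not fix the exact proportions, but this ordering should hold within each of the three clutches.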